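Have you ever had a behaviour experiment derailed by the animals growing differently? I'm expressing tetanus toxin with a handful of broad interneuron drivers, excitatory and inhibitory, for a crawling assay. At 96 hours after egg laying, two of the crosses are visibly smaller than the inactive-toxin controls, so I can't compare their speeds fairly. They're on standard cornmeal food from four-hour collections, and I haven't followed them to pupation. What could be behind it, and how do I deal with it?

Developmental delay from reduced feeding is my best bet, and it's a common complication of broad silencing. I'd consider these causes in order:

1. The larvae eat less because feeding or movement is impaired. Give them blue-dyed yeast for 20 to 30 minutes, then compare gut colour and mouth-hook contractions with size-matched controls. Soft food with yeast paste may help.
2. The cultures differ in density or background. Transfer 30 newly hatched larvae per vial and include both parental controls.
3. The drivers include neurons regulating insulin or ecdysone signalling. A common VGAT-Gal4 line, for example, also labels the larval insulin-producing cells, which you can check with a reporter and Ilp2 staining. Suspect this if feeding is normal, and use later silencing or narrower drivers.

First, stage the larvae by mouth hooks and anterior spiracles, then score pupariation twice daily and measure the pupae. Late but normal-sized pupae indicate delay, whereas small pupae indicate reduced growth. For a simple delay, compare animals at the same time after the moult to third instar.

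The cleanest fix is to silence only after most growth has happened. Add tub-Gal80ts, rear at 18°C and shift to 30°C for about 24 hours before testing, treating inactive-toxin controls identically. If size still differs, silence acutely with shibire-ts at about 32°C, or GtACR1 with retinal food.

Record body length in every video and include it as a covariate. Reporting stride length and wave frequency separately also helps distinguish size effects from motor defects.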